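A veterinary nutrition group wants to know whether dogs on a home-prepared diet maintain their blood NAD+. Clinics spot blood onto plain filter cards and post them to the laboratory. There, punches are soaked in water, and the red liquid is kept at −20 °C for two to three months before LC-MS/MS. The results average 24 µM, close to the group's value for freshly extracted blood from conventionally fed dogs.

To interpret that average, follow a true concentration C through the workflow.

The card retains a fraction r, and extraction recovers a fraction e after any internal standard correction. Neither step adds NAD+, which makes C × r × e look like a safe lower bound.

Yet the red colour shows that protein has eluted too, probably including enzymes that form NAD+ from related metabolites. Storage therefore contributes a fold change f:

Reading ≈ C × r × e × f.

For human blood, f can reach two or more despite freezing. Supposing r × e is 0.6, a reading of 24 µM implies 40 µM if f is 1, but only 16 µM if f is 2.5. Since f varies between samples, C cannot be recovered and deficiency remains possible.

The solution is to hold f near 1. Collect again on guanidinium-coated cards, or bring fresh eluates to 67% acetonitrile before freezing. Chill cards and extract promptly to protect r.

The size of f in dogs is uncertain. Measure stored/initial concentration separately for cards and extracts over the actual durations, accepting 0.85–1.15.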